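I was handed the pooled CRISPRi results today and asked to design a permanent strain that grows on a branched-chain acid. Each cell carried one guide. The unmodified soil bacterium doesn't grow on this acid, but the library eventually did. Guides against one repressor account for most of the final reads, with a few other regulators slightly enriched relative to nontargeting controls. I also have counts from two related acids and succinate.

Beating cells that cannot divide takes very little, so my winner might barely grow. With one guide per cell, I also can't see whether two repressors need removing.

I'll search the modest hits for one that rises strongly on the related acids, stays flat on succinate, and sits beside genes for a complementary step. Then I'll build both single deletions and the double simultaneously, since a useless single could still be a necessary partner.

Precedent is slim, so replicated growth curves against the parent will decide. If a single equals the double, I'll keep it.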